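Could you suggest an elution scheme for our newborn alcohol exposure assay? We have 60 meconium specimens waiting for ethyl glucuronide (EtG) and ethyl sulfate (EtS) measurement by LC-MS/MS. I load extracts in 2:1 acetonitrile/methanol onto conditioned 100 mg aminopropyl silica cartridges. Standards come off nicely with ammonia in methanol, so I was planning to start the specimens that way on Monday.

With meconium, methanolic ammonia also releases interferences, which standards cannot reveal. After a methanol wash and drying, elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Using acetonitrile leaves EtG and the interferences bound. Only then wash with 1 mL of 1% formic acid in methanol, which removes interferences while retaining EtG, followed by 1 mL methanol. Discard both, dry, and elute EtG with 1 mL of 3% formic acid in methanol. Evaporate the eluates separately. Before Monday, assay every fraction from spiked meconium to confirm this on your cartridges.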